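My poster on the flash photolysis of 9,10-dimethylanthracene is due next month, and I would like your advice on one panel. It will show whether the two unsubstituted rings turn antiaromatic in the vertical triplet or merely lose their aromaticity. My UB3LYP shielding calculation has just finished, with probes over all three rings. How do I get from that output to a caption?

Get a second calculation first. UB3LYP inflates triplet antiaromaticity in small acenes by about 10–30 ppm, however pure the spin state, and that could decide your caption. Your derivative probably behaves similarly.

Check by running CASSCF-GIAO with fourteen π electrons in fourteen orbitals. Take NICS(1)zz as minus the perpendicular orbital shielding 1 Å over each ring center, and read values near zero as nonaromatic.

If resources are short, rerun your input with UHF, whose error usually runs the opposite way. Trust shared labels, and caption modest, opposite-signed values "probably nonaromatic," showing both.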